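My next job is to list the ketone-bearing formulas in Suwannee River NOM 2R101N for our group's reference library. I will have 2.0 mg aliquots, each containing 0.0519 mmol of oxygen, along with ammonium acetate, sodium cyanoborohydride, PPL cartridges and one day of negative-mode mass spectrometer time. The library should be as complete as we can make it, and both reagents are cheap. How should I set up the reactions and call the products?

Cheap reagents tempt me to add extra for completeness, and with this material that backfires. Raising both fivefold above the standard recipe can cut the nitrogen-containing signal after extraction by about half. The spectrum would look underlabeled, and I would be tempted to add still more. The cause is unsettled, because a signal measured after cleanup reflects recovery and detection as well as yield.

I will therefore use 10 equivalents of ammonium acetate and 2 of cyanoborohydride per sample oxygen, which gives more signal than a fivefold lower or higher dose. Each aliquot gets 40.0 mg of ammonium acetate in 1 mL of anhydrous methanol under argon, followed after 30 minutes by 6.52 mg of sodium cyanoborohydride. Molecular sieves stay out, since they cost carbon recovery for little gain. Replicate reagent-free controls go through everything alongside.

The usual reaction is 48 hours at room temperature. Conversion matters more to this library than carbon recovery, so I will allow 168 hours. Then I will evaporate the methanol, redissolve in 250 mL of pH 2 water and extract on a 1 g PPL cartridge, working in the hood because acid can release hydrogen cyanide.

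In the spectra I will search for gains of 1.0316 Da per ketone. A pair counts only if its product-to-precursor intensity ratio beats the control ratio by a factor that I tune on the control replicates, about 1.5–1.8. That suppresses false positives but may miss real products.

Surviving precursor peaks will be no reason to raise the dose. They shrink on average by about half at best, and the remainder may include both unreacted ketones and ketone-free isomers. If the library later takes in another river's material, I will compare doses below and above this one before adding more. For this job I will use 10/2 and report the list as a lower bound.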